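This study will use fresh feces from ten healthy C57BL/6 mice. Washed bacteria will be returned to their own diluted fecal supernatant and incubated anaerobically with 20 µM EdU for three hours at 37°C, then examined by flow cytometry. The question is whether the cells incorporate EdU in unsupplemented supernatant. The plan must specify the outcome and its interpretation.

Supernatant alone becomes a problem when the aim is to collect labeled mouse fecal bacteria for sequencing. It gives essentially no labeling, and such work calls for a 1:1 mixture with reduced BHI. Here, incorporation in unsupplemented supernatant is itself the question. Adding broth would change the condition being tested, so the medium will stay as proposed.

Each mouse will supply an EdU tube and a matched no-EdU tube. Both will be fixed in 40% ethanol, clicked with 5 µM far-red azide, washed and counterstained with SYBR Green. The same gates will be applied to both, with equal numbers of DNA-stained cells analyzed.

The outcome will be positive events minus clicked no-EdU background, divided by all DNA-stained cells. We will report each animal's value and the mean with its confidence interval, treating the mouse as the unit of replication.

A value near zero is expected and would answer the question. It would describe incorporation in this liquid without establishing that the bacteria are dormant in the gut. We will proceed with supernatant alone and report a result indistinguishable from background as no detectable incorporation under these conditions.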